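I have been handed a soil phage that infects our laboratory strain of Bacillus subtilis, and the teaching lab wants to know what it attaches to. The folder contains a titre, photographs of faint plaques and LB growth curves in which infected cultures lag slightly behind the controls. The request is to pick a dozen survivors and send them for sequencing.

Those survivors are probably sensitive cells. If LB keeps the receptor scarce, they will swamp any mutants. I will first grow the parent with and without phage in LB and minimal media, dividing each infected curve's area by its control's. A medium giving a low ratio and visible clearing will then serve for precultures, selection, purification and retesting. Acetate minimal medium does this for LUZ24-like phages on Pseudomonas, but results elsewhere are mixed, so my own curves must confirm that a switch helps Bacillus.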